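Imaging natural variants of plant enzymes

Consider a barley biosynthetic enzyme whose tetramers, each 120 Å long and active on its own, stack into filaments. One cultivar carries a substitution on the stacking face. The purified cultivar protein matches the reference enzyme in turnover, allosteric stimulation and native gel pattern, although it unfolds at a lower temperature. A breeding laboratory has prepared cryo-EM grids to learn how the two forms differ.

The first picking strategy should follow from the position of the substitution and the stability of the protein. An altered contact, especially with easier unfolding, calls for a search for the free building block. Normal kinetics offer little reassurance when that block works alone, and a gel can show oligomers even when a grid will show no filaments. Tracing could therefore miss most of the protein.

Begin with a blob picker sized for the 120 Å tetramer and a box of 180–240 Å, or 1.5–2 times its length. Run a second, larger pick for paired tetramers. Classify without references, impose no helical symmetry, and introduce tracing only when filaments are visible in micrographs or classes.

Report stability as ΔTm = Tm(variant) − Tm(reference). No cutoff applies, because a loosened fold also makes this value negative.

This guidance rests on limited imaging and may not carry over to every enzyme. Test it by freezing the reference protein at matching concentration in identical buffer. Mass photometry can then help separate weak association from damage on the grid.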